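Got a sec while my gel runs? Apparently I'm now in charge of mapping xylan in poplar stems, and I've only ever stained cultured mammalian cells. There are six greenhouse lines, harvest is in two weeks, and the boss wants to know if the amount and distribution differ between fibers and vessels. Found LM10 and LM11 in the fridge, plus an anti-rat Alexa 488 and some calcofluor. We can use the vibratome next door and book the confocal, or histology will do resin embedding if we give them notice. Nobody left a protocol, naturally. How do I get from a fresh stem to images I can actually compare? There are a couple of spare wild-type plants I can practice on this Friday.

I'd use the vibratome, keeping resin as the fallback if Friday's sections tear.

1. Fix the same internode from at least three plants per line, plus wild type, in 4% paraformaldehyde overnight at 4°C.
2. Rinse and cut 40 µm cross sections.
3. Poplar xylan's acetyl esters can hide epitopes, mimicking differences in amount. Remove them with 0.1 M NaOH, then rinse to neutrality. On Friday, compare 0, 30 and 60 minutes for signal and section integrity. Always stain untreated sections alongside.
4. Block in 3% BSA/PBS for an hour.
5. Incubate separate sections in LM10 or LM11, starting at 1:10, for 90 minutes. LM10 prefers sparsely substituted xylan, while LM11 tolerates more substitution.
6. Wash three times, then add anti-rat 488 at 1:200 for an hour. Check that it recognizes IgM for LM11.
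7. Wash, counterstain with 0.01% calcofluor for five minutes, rinse and mount.
8. Image with identical, unsaturated settings, including no-primary controls for lignin autofluorescence.

Measure fiber and vessel walls separately, averaging per plant. Intensity reflects accessible xylan, so confirm differences in amount by sugar analysis.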